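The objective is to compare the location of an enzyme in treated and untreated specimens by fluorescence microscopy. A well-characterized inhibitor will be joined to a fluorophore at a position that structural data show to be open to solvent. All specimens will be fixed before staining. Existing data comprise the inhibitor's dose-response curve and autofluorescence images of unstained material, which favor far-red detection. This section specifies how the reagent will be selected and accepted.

Candidates will be ranked by binding, with autofluorescence considered afterward. A fluorophore rivals the inhibitor in size and can alter potency about a hundredfold despite an exposed attachment point. If only one synthesis is possible, we will use the sulfonated rhodamine Alexa488 in preference to the cyanine Alexa647. Support for that default is limited to one inhibitor series, so acceptance requires four results.

1. The conjugate must remain potent when assayed beside its parent, with probe-only wells controlling for optical interference. An independent method must confirm binding.
2. Predicted occupancy, c/(c + Kd), must be high at the working free concentration c. IC50 will serve only as an approximation to Kd.
3. The actual fixed preparation must stain. Fixed-cell titrations will begin at 100 to 300 nM for 15 minutes at room temperature. Live overexpressing cells are insufficient evidence, because they can stain with probes that fail after fixation. If only parallel unfixed samples stain, we will evaluate labeling before fixation.
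4. Both target knockout and preincubation with about 2 µM unlabeled inhibitor must abolish staining.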